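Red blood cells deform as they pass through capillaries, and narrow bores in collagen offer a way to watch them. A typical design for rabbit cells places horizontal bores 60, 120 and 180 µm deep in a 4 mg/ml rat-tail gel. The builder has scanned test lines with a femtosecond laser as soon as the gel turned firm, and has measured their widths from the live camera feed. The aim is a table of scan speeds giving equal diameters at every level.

A useful calibration requires collagen that can retain a bore. Firmness after warming does not guarantee this. The live feed shows gas forcing fibres aside, and in a new gel the opening disappears with the bubble. A table built from those widths would describe temporary cavities.

Prepare both calibration gels and devices a day ahead, allowing about 24 hydrated hours between gelation and exposure. Only then explore dose, which for fixed optics follows

dose ∝ power / scan speed.

Below the cavitation threshold, expect tracks a micrometre wide or less. Above it, expect bores near 8–10 µm. The threshold may lie around 2 × 10⁵ J/cm², but must be located on each instrument. Adjust each level separately, because bores narrow with depth. Tabulate confocal reflectance diameters only after all gas has gone, and accept a setting only if its bore passes 0.5 µm fluorescent beads before cells are introduced.

The ageing interval has only qualitative backing. To validate another interval or material, apply these acceptance tests to identical bores written at several gel ages.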